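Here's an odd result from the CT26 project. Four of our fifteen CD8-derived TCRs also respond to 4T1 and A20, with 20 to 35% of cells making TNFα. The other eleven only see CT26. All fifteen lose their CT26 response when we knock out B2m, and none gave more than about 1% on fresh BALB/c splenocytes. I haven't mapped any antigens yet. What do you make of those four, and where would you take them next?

My best bet is a shared endogenous retroviral antigen, starting with AH1, the H-2Ld-restricted gp70 epitope that dominates many CT26 responses. 4T1 also expresses gp70, while normal BALB/c tissues express very little. I'd check your A20 stock by RT-qPCR before assuming it does too.

The other candidates are a shared self antigen or something induced by proliferation or culture, which resting splenocytes would miss. Your 1% doesn't exclude self-reactivity, because TNFα can stay near background on splenocytes while T cells clearly degranulate, probably because degranulation needs less antigen. A shared mutation is unlikely across three independent tumors. The B2m result supports class I dependence, though so far only for CT26.

I'd go in this order:

1. Test AH1 on all fifteen TCRs, since some CT26-only receptors could simply need more antigen. Pulse BALB/c splenocytes with tenfold dilutions from 1 µM to 1 pM, include an irrelevant Ld binder, and run your usual TNFα assay. This is the quickest discriminator, and it ranks sensitivity too.
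2. Alongside that, test all fifteen on fresh and cultured splenocytes, including 48-hour LPS and ConA blasts grown in your tumor medium, labeling the targets so you can gate them out. Read CD107a with TNFα, adding its antibody at the start and monensin plus brefeldin A after an hour. A reproducible, class I-dependent rise over medium and irrelevant TCRs, even in CD107a alone, points to a self antigen and makes a receptor less attractive for therapy. Check the lines for mycoplasma as well.
3. Map restriction with Kd, Dd and Ld blocking antibodies, or by restoring single alleles in a class I heavy-chain knockout. Your B2m knockout won't work for that add-back.
4. Confirm any AH1 hits by knocking out gp70 in CT26 and rescuing it. Do the knockout even if the peptide is negative, because they may see another envelope epitope.

If they're independent of gp70, screen minigenes from transcripts shared by the three lines, including other retroviral products. Exclude transcripts found in blasts only if the receptor ignores blasts by both markers. Immunopeptidomics on the restricting allele is the costlier fallback.

Compare the four receptors' V genes and CDR3s now, since close similarity would suggest one specificity to map. Any that kill all three lines and are negative on splenocytes and blasts by both markers are good candidates for adoptive transfer, though other tissues remain untested.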